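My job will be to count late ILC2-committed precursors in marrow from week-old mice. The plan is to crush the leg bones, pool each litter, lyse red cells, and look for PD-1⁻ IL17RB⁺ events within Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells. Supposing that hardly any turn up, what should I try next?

I could add litters, but every cell would still face the same pass-or-fail tests before I saw it. If one test demands something my targets lack, more input just means more discarded targets. Single-cell geneticists lose true deletions like this by requiring all reads from a chromosome copy to agree, when a misaligned read can look normal.

My equivalent demand is α4β7, which suits uncommitted progenitors. It could push my count towards zero and persuade me that the late stage arises only in older animals.

In adults, gaining IL17RB goes with losing α4β7, while IL18Rα stays on until after ST2 appears. I can't assume that pups match, but I can check. I'll stain for IL18Rα, drop the α4β7 gate, and count Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells beside an adult control. Then I'll sort any candidates the old gate would reject onto OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml), looking for mainly CD25⁺ ICOS-high progeny on day five.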